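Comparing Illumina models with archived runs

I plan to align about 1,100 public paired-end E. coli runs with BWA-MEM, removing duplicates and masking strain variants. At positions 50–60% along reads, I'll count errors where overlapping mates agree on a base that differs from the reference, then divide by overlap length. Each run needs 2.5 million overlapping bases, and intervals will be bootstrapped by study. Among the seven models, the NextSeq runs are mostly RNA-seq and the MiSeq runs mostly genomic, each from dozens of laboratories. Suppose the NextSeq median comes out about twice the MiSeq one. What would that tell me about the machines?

It would tell you very little about the machines, because the difference could come entirely from library preparation.

Both mates read the same molecule. When they agree on a non-reference base, that change was usually present before sequencing began, since two base-calling errors seldom coincide. Your measure therefore mainly captures changes in the template.

RNA-seq libraries carry transcription and reverse transcription errors on top of the PCR errors and damage found in genomic libraries. These extra steps contribute roughly 10⁻⁵ to 10⁻⁴ errors per base, which can rival the genomic background and plausibly double the rate. That pushes NextSeq upwards, just as in your supposed result. Removing duplicates and masking strain variants leaves these scattered changes in place. Having dozens of laboratories and bootstrapping by study cannot remove a bias shared by most runs on one model.

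Compare models within genomic libraries, ideally matched for PCR use. To measure the sequencers themselves, count positions where the mates disagree, which largely excludes errors already in the template.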